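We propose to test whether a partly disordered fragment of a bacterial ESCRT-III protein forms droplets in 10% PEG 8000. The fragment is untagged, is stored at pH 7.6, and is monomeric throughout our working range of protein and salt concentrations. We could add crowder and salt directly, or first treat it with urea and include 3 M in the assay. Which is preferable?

Add them directly. The family name does raise a concern, since these proteins often purify as barrels. In such assemblies the flexible regions are probably tied up, so crowding gives aggregates and conceals the subunits' ability to condense. Urea helps there by releasing the subunits.

That problem requires an oligomer, however, and your fragment is already a monomer. Urea would have nothing to take apart, and would weaken the condensation you hope to detect. Mix the fragment with PEG and about 100 mM NaCl, include a buffer-only sample, and classify what forms by microscopy after fifteen minutes.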